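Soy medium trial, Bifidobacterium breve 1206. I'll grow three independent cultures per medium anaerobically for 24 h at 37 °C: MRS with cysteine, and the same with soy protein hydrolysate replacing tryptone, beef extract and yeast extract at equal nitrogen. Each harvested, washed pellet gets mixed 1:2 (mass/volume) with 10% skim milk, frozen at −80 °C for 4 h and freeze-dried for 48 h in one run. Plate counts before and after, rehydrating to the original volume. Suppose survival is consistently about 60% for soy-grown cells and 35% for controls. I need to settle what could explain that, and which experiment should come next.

Let's start with what differs when the cells enter the freezer. Each culture is compared with its own starting count, the pellets are washed, and everything dries in one run, so neither yield nor leftover broth is a likely explanation.

Could the skim milk create the gap? It certainly raises survival, but both pellets get the same milk at the same ratio. We would need a large, consistent difference in protectant per cell to move survival from 35% to 60%, and modest differences in pellet water content are unlikely to supply that. If soy-grown cells benefit more from milk because their surfaces differ, that is still an effect of the growth medium, although it might not carry over to another protectant.

We should also ask whether 24 hours means the same physiological state in both media. Equal nitrogen doesn't guarantee equal growth rate, buffering or acid production. Entry into stationary phase and acid adaptation can both change drying survival by this much, so they are serious candidates for how the medium acts. Alternatively, soy peptides and other components could alter membrane fatty acids, the cell envelope or stored protective solutes. These would help cells stay intact as water is removed and restored.

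The likeliest reading is that growth in the soy medium produces cells that better tolerate freeze-drying in skim milk, with the mechanism still open. Next, we should record growth and pH curves, then repeat the comparison at the same controlled pH with harvests at matched growth phases. We should count before freezing, after freezing alone and after drying, and measure membrane integrity and fatty acid composition on the same harvests. If the advantage disappears, growth phase or acid adaptation explains it. If it persists alongside less membrane damage and altered lipids, we have good reason to pursue a nutritional effect on the membrane.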